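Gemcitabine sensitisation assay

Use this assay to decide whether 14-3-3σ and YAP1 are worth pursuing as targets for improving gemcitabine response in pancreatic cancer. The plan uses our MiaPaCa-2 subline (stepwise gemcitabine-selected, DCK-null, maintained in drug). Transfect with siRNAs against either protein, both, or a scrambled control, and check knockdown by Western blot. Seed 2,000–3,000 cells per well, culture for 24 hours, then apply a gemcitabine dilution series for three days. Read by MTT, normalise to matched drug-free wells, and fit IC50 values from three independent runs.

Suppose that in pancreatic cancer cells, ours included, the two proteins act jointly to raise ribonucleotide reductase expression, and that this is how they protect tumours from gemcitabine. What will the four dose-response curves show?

The deciding issue is whether your subline can activate the drug. Gemcitabine is a prodrug, and deoxycytidine kinase (DCK) performs the first phosphorylation. The resulting diphosphate inhibits ribonucleotide reductase, and the triphosphate competes with dCTP for incorporation into DNA. Extra reductase protects cells by providing more target and more competing dCTP, so that protection matters only when active gemcitabine nucleotides are being made.

Your cells are DCK-null, which blocks the pathway upstream of the proposed mechanism. The knockdowns can work and reductase levels can fall, but there will be almost no active drug for the cells to become more sensitive to. The usual benefit of lowering dCTP, which relieves feedback inhibition of DCK, is lost too.

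Could another kinase supply enough activation? Mitochondrial thymidine kinase 2 phosphorylates gemcitabine weakly, so some toxicity, and perhaps a small shift, could appear at very high concentrations. However, losing DCK typically raises the IC50 by orders of magnitude, and partly lowering the reductase is unlikely to recover much of that. The knockdowns may also slow growth by themselves, but normalising to matched drug-free wells will largely remove that effect.

I would expect four essentially overlapping, highly resistant curves for scrambled, 14-3-3σ, YAP1 and double knockdown. They will stay near 100% across the usual active range and fall only at very high doses, if at all, so the IC50 values may not be fittable. That would be a false negative for your targets and no reason to drop them. Run the assay in DCK-expressing cells instead, such as a resistant line with high reductase and intact DCK, or your subline with DCK restored and maintenance drug withdrawn. Confirm that both targets are expressed, and blot for DCK, RRM1 and RRM2. There, your hypothesis predicts a leftward shift with either knockdown, with little further shift from the double if the proteins depend on each other.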